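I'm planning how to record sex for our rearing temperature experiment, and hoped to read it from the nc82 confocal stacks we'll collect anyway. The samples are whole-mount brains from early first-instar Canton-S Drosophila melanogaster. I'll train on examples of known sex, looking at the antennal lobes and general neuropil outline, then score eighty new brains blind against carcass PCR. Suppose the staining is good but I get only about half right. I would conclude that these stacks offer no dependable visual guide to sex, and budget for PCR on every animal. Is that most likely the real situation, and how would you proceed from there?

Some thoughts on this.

Getting about forty of eighty right is compatible with a true accuracy of roughly 39 to 61 percent. That leaves room for a faint cue, but excludes anything you could rely on for individual animals, provided the reference labels are right.

Bad labels would produce the same result, so that is the first alternative I would consider. Scrambling the pairing of brains and carcasses could reduce even perfect scoring to chance. Failed amplification from tiny carcasses could also turn males into apparent females if the assay only looks for a Y product. Occasional failures would merely dilute a strong cue, however, and it would take wholesale error to erase one.

Next, could an obvious difference be present and overlooked? The familiar enlarged male glomeruli belong to the adult antennal lobe, which is built during metamorphosis. The early larval lobe is a much smaller, simpler structure, and the well-known sexual differences in brain circuitry largely develop well after your stage. Individual cells may already differ by sex, but nc82 labels presynaptic active zones broadly and would not single them out. With good staining and training on known examples, I doubt you would be missing a usable feature in the lobes or outline. Variation from mounting, and from rearing temperature itself, would make any subtle size difference less useful still.

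So yes, I think it very likely that your reading is the real situation: these stacks offer no dependable visual guide to sex, which is a narrower claim than the brains being identical. I would budget for PCR on every animal and put no more effort into visual scoring. Give each brain and carcass a shared identifier at dissection, and run the Y marker with an autosomal control so that a failed reaction is never recorded as a female.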